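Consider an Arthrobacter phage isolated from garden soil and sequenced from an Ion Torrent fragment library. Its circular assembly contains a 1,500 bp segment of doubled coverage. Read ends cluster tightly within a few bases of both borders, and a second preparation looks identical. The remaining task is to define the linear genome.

Report approximate ends and a likely minimum repeat of 1,500 bp until run-off Sanger sequencing confirms both termini. Loss of terminal DNA displaces clusters and coverage borders together, reproducibly. Limited evidence suggests that either end can lie some 75 bp further out, even when the other is exact, and larger errors remain possible.

To confirm them, prime outward on virion DNA from within the repeat, 150–250 bp before each cluster, and read well beyond it. Where the trace halves in height, find the untemplated A. The preceding base ends the genome.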